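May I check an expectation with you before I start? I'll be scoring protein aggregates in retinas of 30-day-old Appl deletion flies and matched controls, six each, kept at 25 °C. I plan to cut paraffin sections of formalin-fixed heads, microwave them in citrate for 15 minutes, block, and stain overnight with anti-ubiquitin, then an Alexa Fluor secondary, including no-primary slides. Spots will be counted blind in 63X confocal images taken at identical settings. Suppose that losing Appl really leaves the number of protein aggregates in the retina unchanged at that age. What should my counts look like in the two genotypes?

Let's imagine we end up with a convincing difference between genotypes, even though aggregate numbers are equal and the no-primary slides look clean. What could we have counted? Eye pigment and age-related autofluorescence are obvious candidates in a fly retina, but both would appear on those slides, so they wouldn't fool us unnoticed.

The step those slides can't check is our equating a ubiquitin spot with an aggregate. The antibody also binds ubiquitinated cargo on endosomes and in autophagic compartments, and Appl has roles in membrane trafficking, so this deserves some thought. To change our answer, the deletion would have to create many vesicles bright and compact enough to score as inclusions. Ordinary trafficking cargo is usually much fainter than a dense deposit, and its ubiquitin is largely removed during sorting. A severe sorting block could do it, but we have no particular reason to assume one in these retinas.

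We could also be misled if the mutants had lost tissue, leaving less retina in each field. Appl deletion flies are viable with broadly normal eye structure, though, and loss large enough to shift the counts substantially should be visible in our sections.

So we should expect similar counts in the two genotypes, with overlapping values from fly to fly and a ratio near one per unit of retinal area. Both groups will probably have some spots, since ubiquitinated deposits accumulate by 30 days in normal flies too.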